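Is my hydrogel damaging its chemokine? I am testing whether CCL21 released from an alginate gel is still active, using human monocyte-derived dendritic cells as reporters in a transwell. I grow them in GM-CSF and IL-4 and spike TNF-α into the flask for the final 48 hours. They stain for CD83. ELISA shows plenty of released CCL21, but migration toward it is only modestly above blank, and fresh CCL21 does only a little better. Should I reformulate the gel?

Calling the gel a failure would blame the material for what may be poorly responsive cells. Your fresh CCL21 is weak too, and your flask still contains IL-4 during maturation. IL-4 counteracts the induction of CCR7 by TNF-α and can take away up to roughly half of the chemotaxis. It can also raise the blank, squeezing your assay from both ends.

Fix the cells first:

1. When differentiation ends, recover everything in the flask, floaters included. Spin and remove the old medium.
2. Fill the tube with cytokine-free RPMI and spin again, for two or three washes in all. Be thorough here, because CCR7 suffers at just 1 ng/mL IL-4.
3. Replate for 48 hours in new RPMI with 10% serum, 20 ng/mL TNF-α and 1000 U/mL GM-CSF. Leave out IL-4, and avoid IL-13 as well. The cells will remain viable dendritic cells.
4. Verify CD1a and DC-SIGN, and add CCR7 and CD25 to your CD83 panel. CD83 by itself does not show that a cell can sense CCL21. Around half may be positive for both new markers.
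5. Compare released and fresh CCL21 at the same concentration, within 500–1000 ng/mL. Use 8 µm inserts, RPMI with 1% human albumin and a five-hour incubation.
6. Subtract each cell preparation's own medium-only count, and include eluate from an empty gel as a further control.

Support for the washout is limited to one lab's cultures in serum, and the gain depends on the donor. On your first runs, keep some cells immature and mature some with IL-4 to see the difference yourself. Try this before turning to PGE₂. Once fresh CCL21 gives a clear response, a shortfall with released CCL21 becomes a reason to examine the gel.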